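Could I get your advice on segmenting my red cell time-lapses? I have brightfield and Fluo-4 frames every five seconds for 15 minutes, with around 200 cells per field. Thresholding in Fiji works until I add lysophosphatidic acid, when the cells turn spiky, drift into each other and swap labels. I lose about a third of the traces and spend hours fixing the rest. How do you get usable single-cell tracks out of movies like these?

I'd segment the brightfield with Cellpose and link the masks in Fiji's TrackMate. Cellpose handles touching, spiky cells much better than thresholding, and using brightfield avoids favoring the cells that light up.

Correct any stage drift first, applying the same shifts to both channels. Start with cyto3 at your measured cell diameter, then correct five to ten frames, mostly after LPA, and retrain. In TrackMate, try the LAP tracker with a 4 µm linking distance, gap closing over two frames, and splitting and merging off. Measure background-subtracted Fluo-4 inside slightly eroded masks.

Review only tracks with sudden jumps in position or area, and check the pipeline against a movie you've already corrected. Count losses per condition, since the spikiest cells may be your strongest responders. Where clumps defeat tracking, report per-frame intensity distributions.

For new movies, the biggest gain is stopping the movement. Halve the density and let cells settle for 15 minutes on poly-L-lysine in albumin-free buffer, then add LPA by slow perfusion. Include a vehicle control, because adhesion and shear can raise calcium themselves. If the coating disturbs your baseline, microwells will confine cells without sticking them down.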